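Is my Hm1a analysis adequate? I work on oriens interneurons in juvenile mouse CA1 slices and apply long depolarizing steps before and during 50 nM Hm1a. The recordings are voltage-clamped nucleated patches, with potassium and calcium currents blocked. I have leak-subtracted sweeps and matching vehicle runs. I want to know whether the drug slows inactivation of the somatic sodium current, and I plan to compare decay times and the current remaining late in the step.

A hasty verdict would wrongly discard these recordings on the grounds that long steps can miss Hm1a. That concern applies when you count spikes in an intact neuron. Its firing rate can stay unchanged while synaptic input becomes more effective, probably through dendritic amplification. There you would set a synaptic stimulus to about 50% spike probability and keep it fixed through the application.

You have voltage-clamped patches, however, and are measuring the sodium current itself. Neither dendritic integration nor spike generation stands between the channels and your readout, so go ahead.

Use the same holding potential, test voltage and interval in both conditions. Average the sweeps, fit the decay over a consistent window, and divide the mean current in a fixed late window by the peak. Compare each patch's change with the changes in vehicle, since gating can drift after excision. Slower decay and a larger remaining fraction would support impaired inactivation. They would not, by themselves, identify the channel subtype responsible.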